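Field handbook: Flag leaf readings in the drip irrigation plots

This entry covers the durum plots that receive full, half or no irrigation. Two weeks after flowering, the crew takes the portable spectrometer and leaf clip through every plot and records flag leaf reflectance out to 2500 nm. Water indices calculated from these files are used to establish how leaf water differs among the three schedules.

Record both leaf faces separately, and compare schedules within one face.

1. Label every scan by face. Undersides generally reflect more near 860 nm and less near 1600 nm, probably for structural reasons, so indices contrasting these bands read wetter there.
2. Test each index for face, schedule and their interaction, pairing scans by leaf, because the bias can vary with irrigation.
3. Fit PROSPECT to the spectra for equivalent water thickness, which seems to escape this bias. Support is still thin, so apply step 2 to it before pooling faces.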